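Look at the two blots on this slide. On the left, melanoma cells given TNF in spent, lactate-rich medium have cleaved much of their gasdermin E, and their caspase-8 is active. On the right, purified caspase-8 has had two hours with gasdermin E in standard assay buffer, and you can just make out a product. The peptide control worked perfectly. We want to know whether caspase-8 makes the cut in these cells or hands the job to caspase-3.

You cannot tell yet, because that buffer is near pH 7.4 and these cells may have acidified. Caspase-8 appears to cut far better at 6.5, at Asp270, exactly where caspase-3 cuts. A peptide control would not reveal that.

The evidence is slim, so test it. Run the digest at pH 7.4, 7.0 and 6.5, with and without enzyme, and compare the fractions cleaved. Measure the pH inside the treated cells, and deplete each caspase separately. Before you call a protease's action indirect, try it across the pH range its cells actually experience.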